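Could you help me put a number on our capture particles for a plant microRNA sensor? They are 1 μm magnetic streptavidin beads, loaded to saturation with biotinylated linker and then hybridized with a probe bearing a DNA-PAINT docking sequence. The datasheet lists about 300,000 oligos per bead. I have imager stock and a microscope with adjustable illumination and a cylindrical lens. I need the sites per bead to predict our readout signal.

Copying the datasheet could overpredict your signal a thousandfold, since this preparation may leave only hundreds of usable sites per bead. Evidence comes from one product, so check yours.

Film entire beads using inclined illumination and your cylindrical lens, with 500 pM imager for 30 minutes. Merge consecutive localizations of each spot into one binding event. Simulate event totals for different site numbers using your imager's kinetics, and select the number matching each bead. It should approximate events/(k_on × concentration × duration). Keep the same assumed on-rate, such as 10⁶ M⁻¹ s⁻¹, in your signal prediction.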